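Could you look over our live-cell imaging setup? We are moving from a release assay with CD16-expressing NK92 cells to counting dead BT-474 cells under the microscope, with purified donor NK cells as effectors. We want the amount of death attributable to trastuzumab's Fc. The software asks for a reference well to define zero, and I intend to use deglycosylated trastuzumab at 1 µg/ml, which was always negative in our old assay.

Define zero with NK cells and targets alone. Whatever the readout, donor cells can be far more sensitive than NK92 cells, and your reference could produce around 40% of the parent's killing, which the software would erase.

Image both antibodies at matching tenfold dilutions from 0.0001 to 1,000 ng/ml for each donor, and subtract antibody-free death from both series. Expect the deglycosylated curve roughly 200-fold to the right, although you must measure that on your instrument. Treat it as inactive only at doses where it overlaps the antibody-free wells.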